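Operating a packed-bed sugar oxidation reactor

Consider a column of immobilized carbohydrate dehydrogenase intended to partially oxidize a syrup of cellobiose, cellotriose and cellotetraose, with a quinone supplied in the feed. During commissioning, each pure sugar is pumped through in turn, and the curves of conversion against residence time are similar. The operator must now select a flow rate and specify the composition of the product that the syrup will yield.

The specification should rest on runs with the mixed feed. Pure feeds show how quickly a sugar reacts when it has the enzyme to itself. When chains compete, longer ones may be oxidized sooner than either those curves or individual kcat/KM values suggest. Evidence for this behaviour is narrow, and its direction and size must be established for each catalyst.

Pump the syrup at the intended acceptor concentration, choosing several flow rates that give incomplete conversion. Once the outlet is steady, collect triplicate samples and determine every sugar and aldonic acid by chromatography against individual standards. For each chain length, outlet sugar plus acid should equal the amount fed. A shift toward shorter chains suggests hydrolysis.

Calculate each conversion as f = acid/(acid + sugar). For a bed close to plug flow, the selectivity for A over B is ln(1 − fA)/ln(1 − fB). Compare this with the kcat/KM ratio, taking account of both errors. If it changes with residence time, test the effect of adding product acids to the feed. Select the flow rate from the measured outlet compositions.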